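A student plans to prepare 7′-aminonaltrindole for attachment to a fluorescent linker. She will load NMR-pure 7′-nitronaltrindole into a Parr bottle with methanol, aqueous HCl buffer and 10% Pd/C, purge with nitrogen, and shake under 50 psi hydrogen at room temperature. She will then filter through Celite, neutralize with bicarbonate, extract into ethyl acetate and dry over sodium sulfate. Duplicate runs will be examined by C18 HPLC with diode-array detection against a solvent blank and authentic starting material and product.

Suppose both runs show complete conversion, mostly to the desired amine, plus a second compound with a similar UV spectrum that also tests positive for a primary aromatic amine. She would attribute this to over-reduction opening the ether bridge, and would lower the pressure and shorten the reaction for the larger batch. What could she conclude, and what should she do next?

A similar UV spectrum and a positive aromatic amine test suggest that the second compound retains an aminoindole, but neither reports on the ether bridge. Pure starting material makes a carried-over isomer unlikely, and reduction to an indoline should noticeably change the spectrum. Opening the bridge or the cyclopropyl ring remains possible, although both should be much slower than nitro reduction at room temperature.

Hydrogen delivery suggests another explanation. At 50 psi, methanol holds roughly 15 mM hydrogen, while an illustrative 50 mM substrate solution needs 150 mM. The headspace can supply plenty, but the liquid must be replenished about ten times, so the catalyst may be starved during the fastest stage. The arylhydroxylamine intermediate can then accumulate, because its reduction is often the slow step.

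In HCl, that intermediate has a competing fate. Protonation and loss of water produce an electrophilic species, favored by the electron-rich indole, which chloride can capture on the ring. The result is a chlorinated primary aromatic amine that would fit both observations. Methanol or water could similarly give a methoxy or hydroxy amine. Complete consumption of starting material does not distinguish any of these from over-reduction.

The two explanations call for opposite remedies. Lower pressure would lengthen the hydroxylamine's lifetime without slowing its reaction with acid, and poorer gas transfer in a larger batch could compound this. Stopping earlier would not undo substitution and might leave intermediate behind.

She can conclude only that a second aromatic amine probably forms reproducibly. Acid-promoted substitution, particularly chlorination, seems more likely than bridge opening, though it is unproven, so her adjustment risks increasing the impurity. She should first obtain LC-MS on the existing mixture: an increase of 34 mass units with a 3:1 isotope pair indicates chlorination, 30 or 16 suggests solvent capture, and 2 supports over-reduction without locating it. If substitution is confirmed, she should repeat a small run without HCl, keeping 50 psi, before scaling up.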